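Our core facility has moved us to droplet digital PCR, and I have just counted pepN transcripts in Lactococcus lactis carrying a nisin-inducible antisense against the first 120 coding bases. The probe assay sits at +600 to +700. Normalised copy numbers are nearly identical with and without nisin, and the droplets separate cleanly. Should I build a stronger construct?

Move the assay first. Antisense can deplete its binding site while downstream RNA survives, and droplets count those remnants as transcripts. Put the forward primer inside the target, near +30, and the reverse outside it, near +190, with the probe between them. This requires RNA continuous across most of the site and cannot exponentially amplify the antisense or its plasmid. Confirm that pure plasmid reads negative, then divide induced by uninduced reference-normalised copies. Evidence for such local loss is mixed, so check by running both assays on the same random-primed cDNA.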